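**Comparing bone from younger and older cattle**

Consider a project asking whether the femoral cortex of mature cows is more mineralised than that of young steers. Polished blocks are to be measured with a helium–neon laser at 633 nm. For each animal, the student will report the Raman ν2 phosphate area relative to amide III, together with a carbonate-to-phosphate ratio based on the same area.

Both ratios depend on what is counted as phosphate. The low-wavenumber flank of ν2, from about 380 to 410 cm⁻¹, carries a shoulder produced by the organic matrix. Integrating from one foot of the band to the other credits this to mineral, pushing the first ratio up and the second down. Treating the shoulder as background is also a mistake, because a baseline tied to it can slice into the phosphate.

Begin by correcting the background with anchors clear of that interval. Next, average each animal's high-resolution spectra and fit five Gaussians across 375–500 cm⁻¹. One, near 392 cm⁻¹, takes up the shoulder. The remaining four, summed, give the phosphate area.

A quicker procedure is to integrate between 410 and 460 cm⁻¹. Roughly 15% of that area in bovine cortex is still organic, and fitting may retain this buried contribution as well. The percentage is a guide to scale and should never be deducted. Which procedure is more accurate has not been settled by direct comparison, so choose one beforehand and use it for cows and steers alike.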